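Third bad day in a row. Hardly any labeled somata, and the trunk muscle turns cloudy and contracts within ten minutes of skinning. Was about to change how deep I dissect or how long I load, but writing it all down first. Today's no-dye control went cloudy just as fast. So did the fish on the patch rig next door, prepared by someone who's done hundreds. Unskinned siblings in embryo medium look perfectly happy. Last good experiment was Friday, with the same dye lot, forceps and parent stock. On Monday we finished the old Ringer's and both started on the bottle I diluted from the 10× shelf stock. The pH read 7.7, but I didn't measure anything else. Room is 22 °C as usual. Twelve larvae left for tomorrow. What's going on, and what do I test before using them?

The new Ringer's is almost certainly the problem. It is what changed for both rigs, the damage happens without dye and in expert hands, and it starts once the skin stops protecting the tissue. Leave your dissection and loading as they are.

My first suspect is the wrong overall strength, from a dilution slip or a mislabeled stock. Dilute saline makes exposed muscle swell, cloud and contract. Next is a stock with the wrong composition, particularly too much potassium or the wrong calcium. Check for precipitate, and whether the recipe expects calcium, magnesium or glucose to be added after dilution. Detergent or bleach in the bottle comes third. A pH of 7.7 excludes none of these.

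Measure the osmolarity first. Typical larval recording saline is about 280 to 300 mOsm, but compare with your recipe. Without an osmometer, compare conductivity against a trusted saline. Also measure a fresh, careful 1:10 dilution of the stock. If only Monday's bottle is off, it was the dilution, and if both are off, it's the stock. Normal readings still leave an ion error or contamination possible.

Whatever you find, make fresh 1× from the salts in clean glassware, or borrow a working batch. A standard recipe is, in mM, 134 NaCl, 2.9 KCl, 2.1 CaCl2, 1.2 MgCl2, 10 HEPES and 10 glucose, at pH 7.8 with NaOH. Remake any tricaine, toxin or dye solutions prepared in the suspect batch, flush the lines, and tell your neighbor.

Tomorrow, skin one larva in the fresh saline without dye and watch for 30 minutes. If it stays clear, load a second as usual, then carry on with the other ten. Labeling will probably recover with tissue health. If the first still clouds, stop and try another lab's saline and clean dishes, since your shared water or salts would then be suspect.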